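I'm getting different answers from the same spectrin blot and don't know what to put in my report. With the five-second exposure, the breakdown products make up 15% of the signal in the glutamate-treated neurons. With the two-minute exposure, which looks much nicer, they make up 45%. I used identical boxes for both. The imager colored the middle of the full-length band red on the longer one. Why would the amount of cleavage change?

The cleavage hasn't changed. Your two-minute exposure is saturated, which is what the red marks, so report the five-second value of about 15% once you've checked that image.

Each camera pixel can only record up to a fixed maximum. The strong full-length band reached that ceiling and stopped counting, while the fainter breakdown bands kept accumulating signal. That undercounts the full-length protein and inflates the products' share. Identical boxes can't fix this, because the missing signal was never recorded.

To get the number for your report:

1. Open the original five-second file with the saturation warning on, and confirm that none of the bands you're measuring contains red pixels.

2. Check that the breakdown bands stand clearly above background. If they are barely detectable, use the longest exposure you have with no saturation.

3. Subtract local background from each band, then divide the breakdown signal by the sum of breakdown and full-length signal in that lane.

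4. Measure the untreated neurons the same way on the same image, since some breakdown is normal and the glutamate effect is the increase over that control.

5. If you have another unsaturated exposure, repeat the calculation. A similar percentage confirms that the camera is in its linear range.

If even five seconds is saturated, 15% is also an overestimate. Reimage at about 0.5, 1 and 2 seconds, adding fresh substrate if needed. Failing that, rerun with a half and a quarter as much protein, which also tests whether the signal is proportional to loading.

For a nicer figure, adjust the display contrast evenly across the whole five-second image. You can also show the long exposure beside it, labeled as overexposed to reveal faint bands. If the checks pass, you could write, "Breakdown products accounted for approximately 15% of total spectrin signal in glutamate-treated neurons, measured from an unsaturated five-second exposure." Add the control value and the number of independent experiments. Keep the word "signal": an antibody can detect fragments and intact protein with different efficiencies, so this need not mean that 15% of the spectrin was cleaved.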